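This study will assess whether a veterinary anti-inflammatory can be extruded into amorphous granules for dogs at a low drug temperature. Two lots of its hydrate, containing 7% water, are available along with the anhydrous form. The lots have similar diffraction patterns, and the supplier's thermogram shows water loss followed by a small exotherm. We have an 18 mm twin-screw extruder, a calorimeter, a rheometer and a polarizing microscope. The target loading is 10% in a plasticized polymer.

Some hydrates become disordered when they lose water, and that readily dissolved state can recrystallize before a polymer heated alongside them becomes fluid. Extruding a single preblend could therefore hide any advantage of the hydrate. Our main comparison will use drug fed separately into a premelted, cooled carrier and kneaded at once.

1. We will locate dehydration and recrystallization in each lot by calorimetry, since diffraction cannot establish that they behave alike. We will select a lot showing the exotherm and keep it fully hydrated to avoid anhydrous seeds. Direct conversion to a crystalline anhydrate would predict no benefit.

2. Only polymer and plasticizer will enter the main throat, and they will melt across two kneading blocks.

3. The drug port, later zones and die will be held within the dehydration range and below recrystallization. We will measure the incoming melt, anticipating an excess of 5–10 °C.

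4. Rheology and torque will determine the plasticizer level, with a target of 1,000–10,000 Pa·s at that temperature. We will assume no softening from released water.

5. The hydrate rate will equal dry throughput × drug fraction / (1 − water fraction). Here that is 6 × 0.10 / 0.93 = 0.65 g/min, alongside 5.40 g/min of carrier.

6. A 90° kneading block will directly follow the port, with long-pitch conveying elements thereafter. We will begin at 200 rpm and aim for about one minute to the die.

7. The control will be anhydrous drug at the same dry loading and settings.

The primary outcome will be the presence of crystals under polarized light, because diffraction and calorimetry can overlook traces. Persistent crystals will prompt earlier, stronger mixing or reduced loading before any temperature increase.

These settings derive from a single drug and matrix and are provisional. Residual water, dissolution and stability in storage will be assessed separately.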